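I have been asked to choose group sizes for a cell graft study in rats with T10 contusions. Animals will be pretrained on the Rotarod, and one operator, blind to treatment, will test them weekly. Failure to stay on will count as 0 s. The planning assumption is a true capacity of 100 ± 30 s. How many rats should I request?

Operator bias is the obvious worry, but the blinding covers that.

What bothers me is that the score requires something besides the capacity we want. Such measures lose real positives whenever the other requirement fails. Immunologists who screen T cells by multiplication miss some that kill tumours, possibly because division needs additional stimulation.

My additional ingredient is effort. Thin evidence says a third to a half of trained rats may not even grip after contusion. With 40% refusing regardless of ability, 100 ± 30 s becomes about 60 ± 54 s, and the graft's advantage shrinks by 40%. My calculation would leave us badly underpowered.

So I must fix the scoring before the numbers. The sheet will record forepaw grasp and effort separately from latency. Failed attempts get 0 s, while non-attempts persisting through two retries get blanks. I'll prespecify averaging attempted trials, plus a reanalysis with refusals as zeros. Then I'll calculate group size for participating rats and provisionally multiply by 1.5 to 2, pending a pilot of participation.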